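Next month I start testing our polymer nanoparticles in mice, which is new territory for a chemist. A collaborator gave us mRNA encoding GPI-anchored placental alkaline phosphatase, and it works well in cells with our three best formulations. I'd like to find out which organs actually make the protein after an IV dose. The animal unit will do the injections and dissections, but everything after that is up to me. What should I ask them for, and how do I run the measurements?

I'd measure heat-resistant phosphatase activity in organ extracts, since your reporter survives 65 °C while most mouse phosphatase does not. Ask for five mice per formulation and five given vehicle. A reasonable start is 0.5 mg/kg mRNA in 100 µL by tail vein, with harvest at 24 hours. If possible, first run a small pilot at 6 and 24 hours to check timing and tolerability. Supply sterile, isotonic, low-endotoxin particles, and check that they don't aggregate in the injection buffer.

Ask for saline perfusion, then liver, spleen, lungs, kidneys, heart and brain, taking controls first and cleaning tools between organs. Provide labeled tubes and have half of each organ snap frozen for storage at −80 °C. The other half goes into 4% paraformaldehyde for a few hours, then sucrose for cryosectioning.

Homogenize 20 to 30 mg in disposable bead tubes with ten volumes of cold Tris-buffered saline containing 1 mM magnesium chloride. Add octyl glucoside to about 60 mM and leave on ice for 30 minutes, because cold Triton extracts GPI-anchored proteins poorly. Avoid phosphate and EDTA, which inhibit the enzyme. Spin at 12,000 g for 10 minutes, save some supernatant for a BCA protein assay, heat the rest at 65 °C for 30 minutes and spin again.

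Read duplicates with a chemiluminescent SEAP kit in white plates against purified placental enzyme, diluting anything above the curve. Fluorescent MUP substrate is cheaper and fine if expression is strong. Report enzyme per mg protein for each mouse, compared with the same organ from vehicle animals. Ask for whole organ weights too, so you can estimate total output. For positive organs, heat-treated sections stained with BCIP/NBT will show where the expressing cells are.

Before the study, practice on spare untreated organs, with and without a spike of lysate from your transfected cells. That checks recovery and background while nothing precious is at stake. If background persists, extend the heating to an hour. Kidney's own activity can stay high even then, so claim expression there only if it exceeds vehicle kidneys and staining agrees. If both groups read similarly high and staining is negative, report it as background, which could hide weak expression, and leave kidney out of your organ ranking.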